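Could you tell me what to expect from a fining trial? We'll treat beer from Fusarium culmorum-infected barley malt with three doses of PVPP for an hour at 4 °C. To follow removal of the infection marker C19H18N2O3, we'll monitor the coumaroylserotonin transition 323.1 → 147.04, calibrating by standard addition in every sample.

Most people would worry that fining changes ion suppression, but your standard additions cover that. I'm more interested in how a formula became a name. One measurement can't separate things that share its value, so they get merged into the familiar one. On pulsed-field gels, an opened circular plasmid can land on a linear one of similar size, and two are counted as one.

Here the formula merges isomers, and your transition selects just one. Expect little or no marker signal even before fining, despite excellent calibration. You could mistake those empty traces for complete removal.

The marker in such beer tracks serotonin and fragments much like coumaroylserotonin, yet its acyl ion is 131.050, not 147.044. That makes it a cinnamoyl amide with the extra oxygen on its amine half. Optimise 323.1 → 131.05 on untreated beer, and check that it coelutes with the untargeted feature. Report responses relative to untreated beer, and reassess suppression by serial dilution, since your standard is a different compound.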